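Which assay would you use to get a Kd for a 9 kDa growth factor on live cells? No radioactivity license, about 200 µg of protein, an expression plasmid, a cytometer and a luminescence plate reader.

I would use saturation binding by flow cytometry with directly labeled protein. It works on unmodified cells, and 200 µg is ample for a nanomolar Kd.

Label about 50 to 100 µg of carrier-free protein with Alexa Fluor 647 NHS ester in amine-free buffer, aiming for about one dye per molecule. Remove free dye with a desalting resin suitable for a 9 kDa protein. Check its potency against unlabeled material, because modifying even one lysine can impair such a small ligand.

Incubate about 100,000 cells per sample with twelve threefold dilutions centered on the expected Kd, starting at 300 nM if you have no estimate. Use PBS with 1% BSA at 4 °C to limit internalization, and detach adherent cells without trypsin. Allow three hours, checking that a longer incubation does not increase binding at low concentrations. Wash twice quickly in cold buffer and read median fluorescence on live single cells immediately.

Measure nonspecific binding with a 100-fold excess of unlabeled protein or with receptor-negative cells, then fit total and nonspecific binding together across three independent experiments. Competitor will consume most of your stock, so use it at only three or four concentrations. Watch for ligand depletion too: if more than 10% is bound, use fewer cells or larger volumes.

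If labeling damages the protein or the signal is too dim, use your plasmid to make a secreted NanoLuc or HiBiT fusion, tagged at the end away from the binding surface. If that surface is not well mapped, compare both orientations on cells, since a tag as bulky as NanoLuc can mask a nearby binding site. Quantify the fusion against a standard, run the same binding and washing steps, and read luminescence. This is better for scarce receptors or picomolar affinities. Competing it with your untagged protein also gives the native ligand's affinity through the Cheng-Prusoff correction.

If the ligand dissociates during washing, switch to NanoBRET, which needs no washes but requires a NanoLuc-tagged receptor, your fluorescent ligand and suitable reader filters.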